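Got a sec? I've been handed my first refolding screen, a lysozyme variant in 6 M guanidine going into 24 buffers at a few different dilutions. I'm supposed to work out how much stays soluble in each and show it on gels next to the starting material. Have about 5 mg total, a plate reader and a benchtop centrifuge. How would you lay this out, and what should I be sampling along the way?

I'd dilute into a 96-well plate, spin out aggregates and compare supernatant protein with input. From a 10 mg/mL stock, 1:20, 1:50 and 1:100 dilutions into 200 µL use about 3.8 mg total, leaving some for repeats. If the stock is reduced, include a glutathione redox pair.

Save starting material first. Mix rapidly, leave overnight, and read turbidity at 400 nm against buffer blanks. Sample the total, spin in tubes at top speed for 15 minutes, then assay supernatants by Bradford with matched blanks and standards. Keep the pellets.

Guanidine precipitates SDS, but try gels without cleanup, diluting the starting material and matching guanidine across lanes. If wells cloud, run at 80 V until the dye enters the stack, then power off, flush them and replace the buffer. For poor lanes, ethanol-precipitate (nine volumes cold ethanol, then a 90% ethanol wash). Load equal fractions of input, aiming for 2 µg at full recovery. Check winners with a Micrococcus assay, since soluble needn't mean folded.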